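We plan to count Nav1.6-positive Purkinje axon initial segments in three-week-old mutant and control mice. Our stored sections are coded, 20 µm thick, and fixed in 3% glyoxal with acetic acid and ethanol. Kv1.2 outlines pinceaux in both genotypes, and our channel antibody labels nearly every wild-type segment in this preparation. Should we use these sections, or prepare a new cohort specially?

Scorer bias is the usual objection, but your coding deals with that.

A subtler concern is that you infer absence from an antibody's failure to bind, which misleads when something covers its site. One antibody under-reads the lipid carrier ApoE on blots, for example, possibly because attached sugars get in the way. In Purkinje segments, false negatives arise with paraformaldehyde, probably through masking, or with a weak antibody. They can create a mutant deficit that disappears on restaining with glyoxal and a better antibody.

Your sections, however, are already glyoxal-fixed, and detection in controls is practically complete. A new cohort would only recreate those conditions.

Use what you have. Identify segments by the Kv1.2-positive pinceau around each, which is easier than searching the granule layer's dense ankyrin-G signal, and report the percentage positive for Nav1.6 in each mouse.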